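Dear Mira,

Preparing frozen shrimp digestive gland for sequencing means freeing its nuclei intact. Thawing in buffer already releases them, and adding the customary detergent can ruin them, probably by attacking nuclei that are already exposed.

Likewise, yeast can be engineered so that a receptor removes a selected protein when a hormone arrives. Making the receptor very abundant can worsen removal, possibly because it holds target and destruction machinery apart. In both cases, the extra effort reduces the return. Now to your plan.

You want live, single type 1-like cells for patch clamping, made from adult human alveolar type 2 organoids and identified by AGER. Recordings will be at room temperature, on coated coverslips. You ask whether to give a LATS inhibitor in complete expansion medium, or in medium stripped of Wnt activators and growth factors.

Stripping the medium resembles adding that detergent: a second push where one suffices. The combination can produce vacuolated organoids that resist intact dissociation, so you could lose cells or record damage as a type 1 trait. The resemblance is only a pattern, since the cause here is unknown.

Take your first option, because AGER comes on in complete medium. Treat ten-day organoids for seven days, starting with 10 µM TRULI. Allow up to thirty minutes in TrypLE at 37°C, pipetting and checking every four, and stop once most cells are single. Expect a mixture whose AGER-positive cells are mostly transitional, and check on spare domes that their surface label survives digestion.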